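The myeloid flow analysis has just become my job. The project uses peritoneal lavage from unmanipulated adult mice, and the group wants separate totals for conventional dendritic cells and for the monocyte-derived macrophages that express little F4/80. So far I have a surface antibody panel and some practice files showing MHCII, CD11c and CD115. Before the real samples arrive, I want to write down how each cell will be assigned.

My first instinct is to treat CD115 as the macrophage marker. That fails for F4/80-low MHCII+ cells that also have CD11c, because they comprise both macrophages and apparent dendritic cells. Every dendritic cell I mislabel would raise one total and lower the other. CD64 cannot separate them, and CD206 does only part of the job.

What I really need is intracellular RELMα. I will keep the surface stain cold to protect CD115, then fix, permeabilize and stain inside, carrying a fluorescence-minus-one control through the same steps.

Cells with CD115 alone go under macrophages, and cells with CD11c alone go under dendritic cells. For those with both, RELMα+ means macrophage and RELMα− means dendritic cell. I will make that division mouse by mouse, treating any Ly6C+ cells among the negatives as probably monocyte-derived.

If RELMα separates badly, I will report a range, assigning all double-positives to each lineage in turn. The rule has only slender, steady-state support, so inflamed samples would need a fresh check of CCR2 or Flt3L dependence.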